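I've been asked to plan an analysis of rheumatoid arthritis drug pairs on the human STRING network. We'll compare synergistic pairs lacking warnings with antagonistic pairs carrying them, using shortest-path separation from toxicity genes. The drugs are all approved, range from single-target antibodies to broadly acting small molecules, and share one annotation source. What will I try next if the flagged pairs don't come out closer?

What catches my eye is that these things differ in breadth, and breadth could leak into my number. When a measurement responds to a second property, groups get sorted by that property too. I remember that ion-conductance microscopes make strongly charged surfaces look too low, because the probe hovers nearer to them.

My version of charge might be target count or centrality. Broad pairs could be near every list, and I'd wrongly call them risky. In cancer, synergistic, unflagged pairs do tend to lie closer to both disease and toxicity genes, though the reason is unconfirmed. For arthritis I can only suspect it.

So I won't equate closeness with harm. I'll repeat the distances with arthritis genes, unrelated lists, and random targets of matching number and degree, which should expose indiscriminate closeness. Then I'll try what works better in cancer: a random walk from the pooled targets, restarting with probability 0.5, followed by enrichment of non-seed genes above the elbow. I'll test whether disease enrichment favors synergistic pairs and general and liver toxicity enrichment favors flagged ones. Heart and nerve sets can stay reversed even in cancer, so I'll report those separately and check their overlap with my disease genes.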